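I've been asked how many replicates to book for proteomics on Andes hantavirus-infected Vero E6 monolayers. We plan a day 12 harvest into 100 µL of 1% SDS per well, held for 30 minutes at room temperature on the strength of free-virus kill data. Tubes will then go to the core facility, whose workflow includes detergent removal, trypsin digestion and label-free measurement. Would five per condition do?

Most people would worry about SDS spoiling the spectra, but the core removes it.

What bothers me is that our evidence comes from a stripped-down version of the sample. Leave out part of a biological system and the remainder often becomes easier to kill, even if nobody can identify the lost protection. I remember that intestinal cells kept short of oxygen can be destroyed by bile alone, yet stay intact when their bacterial neighbours are included.

Our stripped-down version is virus without cells. If I trust it, I'll overestimate inactivation and may hand the core live Andes virus. Indeed, these monolayers are known to remain infectious after half an hour in unheated 1% SDS, however well it unfolds proteins or kills free particles. The same time in mild 0.5% NP-40 leaves none detectable, though I hold that result less firmly.

So the booking waits. I'll try NP-40 in our complete buffer on the densest infected wells, clear it by two rounds of dilution and 100-kDa ultrafiltration, and allow at least 7–9 days on fresh cells, preferably with further passages. Immunostained plaque assays must find virus in the saline and spike controls and in none of the treated replicates. Once biosafety approves, I'll estimate replicate numbers from pilot lysates made in that buffer.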